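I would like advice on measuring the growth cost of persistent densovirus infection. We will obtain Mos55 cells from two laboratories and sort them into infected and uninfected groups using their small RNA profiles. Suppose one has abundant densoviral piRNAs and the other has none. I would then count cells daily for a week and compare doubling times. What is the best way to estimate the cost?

Your uninfected group would be defined entirely by missing reads. Two Mos55 stocks can both be densovirus-positive by RT-PCR while only one yields detectable viral small RNAs, so you could end up comparing two infected cultures.

Before counting cells, prepare random-primed cDNA from DNase-treated RNA of each stock. Amplify two densoviral regions and a ribosomal protein gene, alongside a known positive, a water blank and reactions lacking reverse transcriptase. Viral DNA can carry over into RNA preparations, so look for products that survive DNase and depend on reverse transcription. When both regions give such products, classify the stock as infected regardless of its profile.

For growth, fit the natural logarithm of cell number against time during exponential growth, and divide ln 2 by the slope to get doubling time. Even if one stock tests negative, culture history and other resident viruses could account for a difference between laboratories.

Base your estimate on infected and mock-treated cultures split from a single stock that tests negative, and postpone the growth curves until you have one.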